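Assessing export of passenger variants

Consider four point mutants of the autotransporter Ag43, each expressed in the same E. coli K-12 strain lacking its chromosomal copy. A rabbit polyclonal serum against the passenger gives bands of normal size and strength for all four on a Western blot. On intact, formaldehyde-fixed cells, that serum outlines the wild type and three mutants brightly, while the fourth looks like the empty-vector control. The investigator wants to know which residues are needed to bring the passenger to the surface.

The fourth mutant is so far only "not detected by this antibody". Blotting exposes epitopes by denaturation, whereas staining may rely on just a few accessible in the fixed protein. One substitution can apparently hide them all by changing conformation, leaving export and function intact. Evidence for this is sparse, and its frequency is unknown, so test exposure independently.

Treat intact, unfixed cells (10^9 per mL) with proteinase K, starting at 20 µg/mL and 37°C. Choose a time that removes wild-type passenger but spares a protease-sensitive periplasmic protein. Stop digestion and blot beside untreated cells, using the original serum. Loss of the mutant band indicates exposure.

Next, insert a triple FLAG tag into wild-type and mutant passengers, away from the substitution, and confirm unchanged expression. Co-stain intact cells for tag and passenger, including untagged and export-defective controls.

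Either positive test supports export, and two are preferable. An export defect requires expressed protein that resists digestion until cells are permeabilized, shows no surface tag and is not released. Conflicting results remain unresolved.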